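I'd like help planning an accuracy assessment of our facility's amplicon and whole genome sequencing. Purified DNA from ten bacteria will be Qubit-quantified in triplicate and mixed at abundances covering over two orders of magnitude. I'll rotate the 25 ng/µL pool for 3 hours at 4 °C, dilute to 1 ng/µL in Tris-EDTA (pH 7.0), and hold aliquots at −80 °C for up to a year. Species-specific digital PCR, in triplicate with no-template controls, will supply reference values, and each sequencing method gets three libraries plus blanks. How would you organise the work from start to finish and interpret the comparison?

Let's imagine we finish with clean blanks and tight triplicates, yet the wrong accuracy figure. What could we have missed?

Working backwards, we first reach the reference. A digital PCR assay could miscount reproducibly if its target were multicopy or amplified poorly, and we would blame sequencing. Verified single-copy targets with well-separated partitions should leave errors of roughly tens of percent at most. That limits claims about small biases but wouldn't explain severalfold ones. A second locus can settle any disputed species.

Further back, could the mixture change during storage? Loss would have to be species-selective to shift proportions. At 1 ng/µL, buffered with EDTA at −80 °C, substantial selective loss is unlikely, and pH 7.0 is no real threat.

So we can proceed as planned. We convert Qubit masses to genome copies, mix, rotate, dilute and freeze single-use aliquots in low-binding tubes. We run digital PCR on thawed aliquots near the time of library preparation, choosing dilutions that keep each species countable. Then we sequence the libraries and blanks and assign reads against the ten genomes, correcting amplicon counts for marker copy number and whole genome counts for genome length. For each species, we report the ratio of its sequencing proportion to its digital PCR proportion as bias, with reference uncertainty, and library scatter as precision. An amplicon-only deviation suggests primer or PCR bias, while a shared deviation prompts that second locus. The result describes accuracy from purified DNA onwards, excluding extraction.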